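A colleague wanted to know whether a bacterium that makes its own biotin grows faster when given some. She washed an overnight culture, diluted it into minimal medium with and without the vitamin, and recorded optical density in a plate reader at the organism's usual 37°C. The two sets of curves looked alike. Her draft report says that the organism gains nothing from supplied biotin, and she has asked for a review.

The conclusion reaches further than the experiment. The benefit of a vitamin that cells can make depends on temperature and can vanish at the optimum, because costly synthesis does not necessarily limit growth rate.

She should repeat both treatments below, at and above the optimum. If the organism is Staphylococcus aureus and she can afford only one run, 30°C is the best choice. Other species may respond best elsewhere.

She should also strip trace biotin from the medium with streptavidin, dilute the washed cells heavily, and compare no addition with 4 nM. A biotin synthesis mutant, if she has one, should grow only when supplemented. If that control behaves and the wild-type curves still overlap, changing temperature comes before starving the inoculum.

For each curve, she should fit ln(blank-corrected OD) against time during exponential growth and divide ln2 by the slope to get the doubling time.

Findings differ between laboratories, so she needs to check the temperature effect in her own strain. For now, her report can claim only that no benefit was detected at 37°C in this medium.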